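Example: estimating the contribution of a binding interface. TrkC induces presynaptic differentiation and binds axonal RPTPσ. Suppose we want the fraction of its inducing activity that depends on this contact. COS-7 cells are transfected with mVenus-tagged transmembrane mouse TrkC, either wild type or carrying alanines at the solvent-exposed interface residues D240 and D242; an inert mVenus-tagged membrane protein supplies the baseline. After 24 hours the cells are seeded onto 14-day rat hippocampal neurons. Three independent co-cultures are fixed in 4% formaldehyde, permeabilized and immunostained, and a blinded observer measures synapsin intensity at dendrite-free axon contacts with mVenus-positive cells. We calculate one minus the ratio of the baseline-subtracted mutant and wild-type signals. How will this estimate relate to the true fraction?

Let's imagine our estimate is wrong although the baseline and wild type behaved. The unseen step would be surface delivery, because mVenus also glows inside the cell. A mutant retained in the endoplasmic reticulum would look inactive, and we would blame the interface.

How much would that matter? If the true fraction were one half, reading 0.9 would require roughly a fivefold surface deficit, assuming a proportional response. We are replacing two exposed side chains with alanine, leaving the hydrophobic core intact, and overexpressing the protein. A defect that large is unlikely, and staining unpermeabilized cells for the ectodomain would confirm delivery.

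Could we err the other way because the mutant still binds? Multivalent cell contacts can sustain weak interactions, but removing two neighbouring interface charges should cost substantial affinity, so any underestimate is probably small. Scoring dendrite-free contacts also keeps ordinary synapses from diluting our comparison.

We should therefore expect the estimate to approximate the true fraction in this assay. If the contact is essential, the mutant will fall to about the inert baseline and we will obtain a value near one.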